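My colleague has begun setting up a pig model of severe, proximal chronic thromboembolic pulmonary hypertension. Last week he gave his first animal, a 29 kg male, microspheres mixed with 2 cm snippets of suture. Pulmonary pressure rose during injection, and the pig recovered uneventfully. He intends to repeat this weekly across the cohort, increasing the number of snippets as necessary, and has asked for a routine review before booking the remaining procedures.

The material should change before he continues. A rise during injection does not establish lasting obstruction. Beads and short pieces generally leave mild hypertension, and adding more risks acute right ventricular failure without reliably blocking the large arteries. Length matters most: long silk stays in the main and lobar vessels, probably because it tangles, and becomes coated with fibrin.

He should use only sterile size 0 silk cut to 15 cm. Each strand is driven through a long 6 Fr sheath with a forceful saline flush, and a session typically takes 15–30. He should treat one lung per week in the order left, right, left, keeping the right cranial branch clear.

The successive cutoffs are mean pulmonary pressures above 40, 45 and 50 mmHg. Declining output, a systemic mean under 60 mmHg or total occlusion ends a session early. He should still allow for deaths.

Pressure should be around 50 mmHg four weeks after finishing. Because this length is not proven optimal, he should verify plug position by angiography and necropsy.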